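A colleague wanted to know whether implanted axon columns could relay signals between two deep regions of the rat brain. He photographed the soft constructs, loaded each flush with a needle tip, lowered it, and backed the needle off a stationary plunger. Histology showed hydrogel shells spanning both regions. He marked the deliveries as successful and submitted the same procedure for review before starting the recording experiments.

Silent recordings could be blamed on failed integration when the axons were crushed on entry. Even 420 µm openings can admit brain during descent, compacting the contents of an apparently sound shell.

He should sheath the loaded needle in snug, sterile tubing whose heat-sealed end is trimmed to 0.5 mm and slit longitudinally three times. At the target, he should steady the needle, pull the sheath open, and retract both with the plunger held still. Because support remains qualitative, he should first verify full-length axons in immediately fixed, cleared slabs.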